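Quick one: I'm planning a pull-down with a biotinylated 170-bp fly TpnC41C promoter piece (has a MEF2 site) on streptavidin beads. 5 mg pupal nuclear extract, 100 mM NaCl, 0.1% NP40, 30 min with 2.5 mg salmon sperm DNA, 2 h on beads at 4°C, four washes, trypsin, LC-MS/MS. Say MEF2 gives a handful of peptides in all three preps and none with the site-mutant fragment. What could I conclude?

The mutant fragment is what makes this informative. Proteins that stick to streptavidin, beads, DNA ends or the rest of the promoter should come down with both baits, so with equal DNA loading, a consistent difference points to the bases you changed. A handful of confidently assigned peptides is a reasonable yield for a transcription factor from whole pupal nuclei. The instrument can miss a scarce protein in one run, but several peptides in all three wild-type preps and none with the mutant is hard to put down to sampling.

I did pause at 2.5 mg of salmon sperm DNA, since that much genomic DNA contains plenty of MEF2-like sites and will soak up some of the protein. But both baits face the same competitor, and it lowers recovery. It could help explain an empty result, but it couldn't create a preference for the wild-type fragment.

Zero peptides means below detection, so you can't calculate a fold preference or say that the mutant binds none at all. The experiment also uses naked DNA in an extract, so occupancy and activation in living muscle are separate questions.

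You could conclude that endogenous MEF2 in pupal nuclear extract associates with this TpnC41C promoter fragment in vitro, and that its recovery depends on an intact MEF2 site. Since that site is its own recognition sequence, direct binding is by far the most natural reading.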